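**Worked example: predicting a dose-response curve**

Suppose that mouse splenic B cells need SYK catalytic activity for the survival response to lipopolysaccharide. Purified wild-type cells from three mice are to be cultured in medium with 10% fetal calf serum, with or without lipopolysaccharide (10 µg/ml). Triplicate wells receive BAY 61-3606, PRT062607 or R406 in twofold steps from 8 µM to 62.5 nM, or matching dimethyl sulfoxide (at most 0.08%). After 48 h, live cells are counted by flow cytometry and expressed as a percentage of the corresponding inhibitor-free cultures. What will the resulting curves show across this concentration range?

Purified B cells die steadily in unsupplemented culture, whereas lipopolysaccharide keeps many alive and starts them dividing by 48 h. If that response requires SYK activity, inhibition should remove the extra live cells. All three compounds inhibit the isolated enzyme at nanomolar concentrations, but cellular ATP and serum binding shift their effective potency to roughly tenths of a micromolar up to a few micromolar. The 128-fold dilution range should therefore cover most of the transition.

General toxicity could also lower the counts, particularly at several micromolar, where BAY 61-3606 and R406 inhibit other kinases. To explain the whole result, however, three different compounds would have to kill cells at the lower concentrations where they inhibit SYK. The design would also expose this, since stimulus-independent killing would lower the normalised curves similarly with and without lipopolysaccharide. Toxicity is thus mainly a qualification on the highest doses. Dimethyl sulfoxide at 0.08% or less should contribute negligibly.

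Resting B cells also receive tonic survival signals through SYK, so the unstimulated curves need not be flat. Those cultures already lack added survival factors, however, and stimulated cultures stand to lose the entire lipopolysaccharide benefit as well as any basal support. Their proportional loss should still be greater.

With lipopolysaccharide, each inhibitor should give a dose-dependent, roughly sigmoidal decline, from near or somewhat below 100% at 62.5 nM to a small fraction of control in the low micromolar range, with midpoints differing among compounds. Without lipopolysaccharide, the curves should be shallower, perhaps dropping at 4–8 µM. Absolute counts in stimulated wells should approach those in unstimulated wells. For illustration, if lipopolysaccharide raises live counts fivefold, a complete block would bring its curve to about 20%, or lower where basal survival also suffers.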